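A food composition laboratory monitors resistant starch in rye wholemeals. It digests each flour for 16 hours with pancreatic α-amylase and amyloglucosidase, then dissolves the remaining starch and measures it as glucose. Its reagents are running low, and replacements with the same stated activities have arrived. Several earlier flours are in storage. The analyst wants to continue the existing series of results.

The assay counts whatever escapes digestion as resistant, so each reading reflects both flour and enzyme. Write flour i's reading with the old α-amylase lot as Rᵢ, and with the new lot as kᵢRᵢ.

For wheat wholemeal, k can be around two while staying near one for controls and purified starch. Controls therefore cannot supply k. The evidence is slight and excludes rye, so the analyst must measure it.

For flours A and B, the new ratio is (k_A/k_B) × (R_A/R_B). Testing side by side thus cancels the lot effect only when the factors are equal.

To isolate k, assay each stored flour with both lots over n runs, keeping other reagents identical. For each flour and run, calculate d = ln(new/old). Then k = exp(mean d), with confidence limits exp(mean d ± t × s/√n), where s is the standard deviation of d and t has n − 1 degrees of freedom.

A common correction follows only if factors agree across flours. Otherwise, reassay retained samples together, report ratios by lot, and claim only differences that both lots support.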